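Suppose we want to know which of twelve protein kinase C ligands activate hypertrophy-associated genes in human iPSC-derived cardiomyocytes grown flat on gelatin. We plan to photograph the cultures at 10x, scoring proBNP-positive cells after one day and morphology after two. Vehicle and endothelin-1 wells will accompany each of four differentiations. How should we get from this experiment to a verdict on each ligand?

In such cultures, NPPA or NPPB can rise roughly two- to fivefold while morphology and the proBNP-positive share show no detectable change. This is known for protein kinase C modulators in one human line, and its wider reach is unsettled. The procedure follows from that fact.

First, consider what produces each number. Morphology scores come from outlines and stained fibers, and the positive share comes from sorting cells by protein staining. Neither measures RNA. Flat, immature cells might have little scope to change shape, although that would not account for the proBNP misses, or the imaging might be too coarse. Neither explanation is proven.

Second, an inactive ligand and a moderately active one can therefore give the same picture. Endothelin-1 cannot resolve the ambiguity, because it shows only that a strong response is visible.

Third, separating those ligands requires measuring the transcripts by qPCR. Both are needed, since a ligand may register on only one. Seed about 500,000 cells per well in 12-well plates and treat for 24 hours. Include vehicle, 100 nM endothelin-1 and preferably 10 nM bryostatin-1 as a moderate stimulus. If either stimulus fails to register, troubleshoot cells and reagents.

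Fourth, RNA input and baseline expression vary, so normalize within each differentiation. For each gene, ΔCt is its Ct minus the mean Ct of ACTB and 18S. With near-doubling per cycle, the log2 fold change is d = ΔCt(vehicle) − ΔCt(ligand).

Fifth, claiming inactivity means excluding a meaningful rise. From the mean m and standard deviation s of d over n differentiations, the fold-change limits are 2^(m ± t × s/√n). For a 95% interval with four differentiations, t is 3.18.

Finally, choose a cutoff, with 1.5-fold as an unvalidated starting value. Call a ligand active if either gene rises reproducibly, inactive only if both upper limits fall below the cutoff, and retest the rest.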